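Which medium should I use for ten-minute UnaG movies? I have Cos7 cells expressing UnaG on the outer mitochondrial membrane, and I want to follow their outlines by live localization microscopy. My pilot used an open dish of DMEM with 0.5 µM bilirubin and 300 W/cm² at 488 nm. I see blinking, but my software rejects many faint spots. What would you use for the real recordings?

Best answer: Keep the bilirubin and add an oxygen scavenger. An open dish seems sensible because cells respire and UnaG switches off through photo-oxidation. However, blinking carries on with a scavenger, while off-switching slows roughly fivefold, giving you more photons per spot. In unprotected cells, prolonged light at your intensity also halts internal movement.

Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8, which absorbs the acid the scavenger generates. At the microscope, add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and your 0.5 µM bilirubin. Use plenty of liquid, and return to growth medium afterwards. If spots overlap, reduce bilirubin rather than letting air in.

You can expect over 15 minutes of blinking, and survival past three hours after up to 15 minutes of illumination. Support for this is limited to Cos7 under epi-illumination, so follow movement and viability in lit and unlit cells. Survival does not imply normal physiology, and this buffer may be unsuitable if your question involves mitochondrial respiration.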